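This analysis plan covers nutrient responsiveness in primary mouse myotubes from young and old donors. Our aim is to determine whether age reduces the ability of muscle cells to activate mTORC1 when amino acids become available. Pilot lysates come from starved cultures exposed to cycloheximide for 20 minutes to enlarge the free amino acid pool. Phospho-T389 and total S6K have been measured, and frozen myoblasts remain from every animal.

The primary comparison will use new cultures stimulated directly with amino acids. Cycloheximide interrupts the supply of short-lived proteins, including the GATOR1 subunit NPRL2, which restrains mTORC1 during starvation. At a half-life of about 15 minutes, more than half would be gone by the pilot's endpoint. An age difference in inhibitor turnover could therefore be mistaken for a difference in nutrient sensitivity.

Myotubes will first be deprived of amino acids for 50 minutes in medium containing dialyzed serum. They will then receive either a mock addition or a prewarmed, pH-neutral mixture restoring all medium amino acids, including glutamine, to normal concentrations. Serum and glucose will remain fixed, and lysis will follow at ten minutes. For each donor we will calculate the change in the ratio of phospho-T389 to total S6K between mock and refed wells. These changes will be compared between ages, with the animal as the unit of analysis.

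No numerical correction will be applied to the pilot. The half-life estimate concerns tagged NPRL2 overexpressed in human cells, the native protein in starved mouse myotubes may be more stable, and a causal role for its loss has not been established. Any further use of cycloheximide will require these steps in both age groups:

1. We will collect drug-treated and vehicle-treated cultures at 0, 5, 10, 15 and 30 minutes.
2. We will quantify intracellular amino acids, S6K phosphorylation and NPRL2 itself, since NPRL3 persists. Antibody specificity will be verified in NPRL2-depleted mouse cells.
3. We will fit ln(NPRL2/loading control) against time and calculate the half-life as −0.693/slope.
4. We will determine whether amino acids and phosphorylation both rise while NPRL2 is still intact.

Where no such period exists, the drug results will be reported solely as responses to translation inhibition. Where one exists, the report will acknowledge that loss of other unstable inhibitors, including REDD1, has not been excluded.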